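Seeing DIAP1 protein and bantam microRNA activity drop in a fly wing, a hurried reader would declare their regulator, Yorkie, inhibited. Under excess TOR growth signalling, however, both drop while Yorkie's transcriptional activity appears unchanged, possibly because a cell-death response lowers them independently. A downstream marker can move without the process it is meant to track.

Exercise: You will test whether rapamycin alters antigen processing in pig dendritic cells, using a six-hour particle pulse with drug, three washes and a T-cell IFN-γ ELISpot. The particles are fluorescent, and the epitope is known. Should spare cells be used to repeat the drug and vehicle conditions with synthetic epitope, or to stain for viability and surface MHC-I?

Solution: A wide-ranging perturbation is again being judged by a distant output that it might affect separately. Processing corresponds to Yorkie and the spots to its markers, so weaker T-cell activation would be misread as defective processing.

That is unproven in pig cells. In human B-cell lines, though, rapamycin can cut IFN-γ after washout even with epitope that needs no processing, by an uncertain mechanism, while viability, uptake and MHC-I seem normal. Staining could therefore reassure you falsely.

Choose the synthetic epitope, and be prepared for fewer spots overall. Titrate both antigens to comparable, subsaturating responses, and test whether their log drug-to-vehicle ratios differ. Use the particles' fluorescence to measure uptake, and ascribe to processing only a difference that remains unexplained.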